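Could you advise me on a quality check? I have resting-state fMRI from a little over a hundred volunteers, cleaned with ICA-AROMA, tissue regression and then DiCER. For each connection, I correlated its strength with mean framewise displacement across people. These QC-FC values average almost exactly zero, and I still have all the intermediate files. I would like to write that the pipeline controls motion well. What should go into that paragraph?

Give a mean and range from repeated processing, because your zero could be a lucky draw. ICA starts randomly, the effect survives pooling across volunteers, and DiCER amplifies it. At your sample size, identical data can give mean QC-FC values about 0.1 apart, even with opposite signs.

Return to the minimally preprocessed scans and run ICA-AROMA about ten times with different recorded seeds, confirming that the components differ. Redo every later step each time, including tissue regression and DiCER. Calculate QC-FC separately for each repetition, then report the mean, minimum and maximum.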